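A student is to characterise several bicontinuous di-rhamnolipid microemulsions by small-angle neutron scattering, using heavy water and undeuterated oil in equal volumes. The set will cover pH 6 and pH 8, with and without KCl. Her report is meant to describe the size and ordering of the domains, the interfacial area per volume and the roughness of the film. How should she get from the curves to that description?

She should draw her structural conclusions from the correlation peak and treat area and roughness from the tail as apparent, however good the fit.

Question 1. What does she calculate?

She first fits the peak alone with the Teubner–Strey model, obtaining the period d, which is twice the domain size, and the correlation length ξ. Multiple scattering lowers ξ, so she corrects for it in strong scatterers such as the salt-free samples. She then subtracts the background and fits the Porod expression I = Kq⁻⁴exp(−q²t²) at high q. This gives the roughness t and the area per volume, S/V = πφ(1−φ)K/Q, where Q is the scattering invariant and φ is the oil fraction of the oil-plus-water volume.

Question 2. Why is a close fit insufficient, and what does she check?

With this surfactant, good fits give t at no more than half the values usual for ethoxylates, and S/V some 10–50% higher than conventional geometry implies. Hydrated sugar headgroups may add scattering that the single-step model omits, or the films may really be different.

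She plots q⁴exp(q²t²)I against q and looks for a plateau after the peak. She also compares S/V with 14φ(1−φ)/d, here 3.5/d. An excess beyond her fit and background uncertainty shows that her sample shares the discrepancy. Because the prefactor is borrowed from ethoxylates, the comparison cannot say which area is right.

Question 3. What goes into the report?

Without salt at pH 8, a broad shoulder replaces the Porod region and survives multiple-scattering correction, so she withholds t and S/V. With 1–10 wt% KCl at pH 8, only traces remain at the highest q, and she lists both as apparent. At pH 6 with 3 wt% KCl there is a plateau, but t stays low and S/V somewhat high, so the same label applies. She makes no claim of a sharp interface and argues from d and ξ throughout.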